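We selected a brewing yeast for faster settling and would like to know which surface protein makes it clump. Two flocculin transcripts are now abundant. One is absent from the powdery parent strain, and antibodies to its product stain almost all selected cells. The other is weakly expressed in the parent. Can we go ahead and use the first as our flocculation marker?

Test both proteins for function first. A yeast cell can display several flocculins, so selection for clumping can enrich a bystander along with the working adhesin. Absence from the parent and near-universal staining cannot distinguish them, and weak parental expression does not exclude the second candidate.

Make both binding domains at once, measure their attachment to yeast cells in calcium-containing buffer, and compare antibodies against each for inhibition of clumping, with irrelevant controls. Choose the protein whose surface staining, binding and inhibition agree. One that fails both functional tests is probably a passenger.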